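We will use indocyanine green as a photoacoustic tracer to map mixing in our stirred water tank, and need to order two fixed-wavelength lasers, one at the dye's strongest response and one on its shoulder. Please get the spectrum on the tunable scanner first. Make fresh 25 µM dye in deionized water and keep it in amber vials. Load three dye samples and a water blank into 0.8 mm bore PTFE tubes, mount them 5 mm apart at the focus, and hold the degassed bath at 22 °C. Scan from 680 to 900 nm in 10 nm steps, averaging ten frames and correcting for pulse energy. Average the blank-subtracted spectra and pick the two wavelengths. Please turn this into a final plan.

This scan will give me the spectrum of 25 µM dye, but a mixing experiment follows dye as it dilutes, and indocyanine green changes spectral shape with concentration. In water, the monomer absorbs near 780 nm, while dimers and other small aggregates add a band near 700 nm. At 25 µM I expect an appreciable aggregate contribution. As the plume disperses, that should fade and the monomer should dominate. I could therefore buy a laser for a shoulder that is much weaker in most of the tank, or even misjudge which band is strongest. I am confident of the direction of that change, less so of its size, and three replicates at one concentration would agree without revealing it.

What else do all my samples share that the tank lacks? Each sits in a narrow PTFE tube, with about 50 square centimetres of wall per millilitre. The hydrophobic surfaces that make this dye aggregate could also draw it onto plastic, and bound dye need not absorb like free dye. The blank contains no dye and cannot show that, while diluting in the same tubes might increase the bound fraction. I cannot predict the size or direction of any shift, but it deserves a check before buying lasers that cannot be retuned.

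I will scan fresh dilutions from 25 µM down to tank strength, with stable copper and nickel sulfate standards in identical tubes. I will examine the cross-sections and compare every spectrum with that solution's cuvette absorbance. A dye ring beside filled sulfate discs, or a mismatch confined to the dye, would implicate the wall, and I would repeat in another material. The peak and shoulder will come only from working-range samples that fill the bore and match their cuvette curves.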